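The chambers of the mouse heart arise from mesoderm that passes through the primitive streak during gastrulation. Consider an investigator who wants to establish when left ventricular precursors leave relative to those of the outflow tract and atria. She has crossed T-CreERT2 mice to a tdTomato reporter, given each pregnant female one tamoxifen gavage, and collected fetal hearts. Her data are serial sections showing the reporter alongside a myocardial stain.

Order is read from the loss of label as dosing is delayed. A single early dose misleads because labelling reflects driver strength as well as drug timing. Tamoxifen at about 0.08 mg/g acts for a day or longer, spanning both cohorts, and T is weaker in the first. Atrial and outflow myocardium therefore tend to label about three times more completely than ventricle. Advancing the dose to E5 yields sparse labelling, and neither this nor reducing the dose is known to exclude later mesoderm.

1. Assess the driver. Stain streak-stage and bud-stage embryos in one batch for the oestrogen receptor domain, and quantify nuclear signal under identical imaging settings. Rising signal warns of a late bias.

2. Define the active period. Detect its start by nuclear Cre and PCR of the recombined allele. Obtain a minimum duration by giving drug before the driver is expressed.

3. Control age. Define E0 by a two-hour mating, and examine the morphology of parallel litters, because stage still varies widely.

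4. Delay the dose in successive litters. For each chamber, calculate coverage as labelled myocardial area divided by total myocardial area, and compare chambers within a heart. The chamber that loses coverage first had the earliest departing progenitors. Try E7 plus 7 hours to largely spare ventricles while marking atria and outflow tract. With a further four-hour delay, expect those to fall to a fifth or less.

5. Mark the early cohort with a driver the unwanted lineage lacks. Foxa2-CreERT2 induced at E6 plus 21 hours labels ventricles and spares atria. Coverage is roughly a tenth, some hearts are negative, and outflow tract, endoderm and axial mesoderm also label.

6. Score once the chambers have formed, for example at E12.5. The early tube cannot show that atria are spared, and low coverage need not mean a small contribution.

These values derive from limited material at one dose, so confirm them locally. The relation between Cre abundance and efficiency is correlative, and steady or falling drivers may behave differently.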